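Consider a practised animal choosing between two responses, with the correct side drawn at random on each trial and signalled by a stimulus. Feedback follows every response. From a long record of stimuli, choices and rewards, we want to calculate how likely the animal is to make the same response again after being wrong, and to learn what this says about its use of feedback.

Suppose the animal spends a fraction d of trials disengaged, holding to one side and erring half the time. Otherwise its error rate is e. The disengaged share of errors is

w = 0.5d / [0.5d + e(1 − d)].

When e is small, w greatly exceeds d. If states persist, then approximately

P(repeat | error) = w·r_disengaged + (1 − w)·r_engaged,

where each r is that state's post-error repetition probability. With r_disengaged near one, the total can exceed one half even when r_engaged is below it. Pooling then reverses the conclusion.

Two signatures follow. A lasting bias makes old errors nearly as predictive as recent ones, giving positive error weights that barely decay. Longer error runs increasingly select disengagement, so repetition grows along them.

Recovering r_engaged therefore requires inferring the state. Fit a hidden Markov model with logistic stimulus and bias terms per state, choosing one to four states on held-out sessions. Assign trials at posterior probability 0.8, and estimate history effects separately in stimulus-driven and biased states, retaining the original lags. Since the same choices determine the labels, compare any switching with identically processed simulations containing states but no history effects.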